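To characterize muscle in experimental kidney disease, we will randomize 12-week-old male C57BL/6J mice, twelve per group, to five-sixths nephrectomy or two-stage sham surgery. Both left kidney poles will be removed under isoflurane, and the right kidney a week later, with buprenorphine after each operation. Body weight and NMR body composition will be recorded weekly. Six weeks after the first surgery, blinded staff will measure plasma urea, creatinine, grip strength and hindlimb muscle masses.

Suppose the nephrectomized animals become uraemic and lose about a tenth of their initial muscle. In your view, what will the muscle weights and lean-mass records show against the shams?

Muscle protein that is broken down leaves as amino acids and ultimately as excreted or retained nitrogenous waste, so its loss should register directly in dissected muscle weights. NMR lean mass also includes viscera and body water. The excised kidney tissue accounts for roughly 1% of it, a small early step. Retained fluid could conceal muscle loss, and roughly a gram would hide most of it. However, mice with remnant kidneys usually concentrate urine poorly and become polyuric, making sustained oedema of that size unlikely at six weeks.

Age matters mainly through the comparison group. In young mice, arrested growth can pass for wasting, but 12-week-old males are growing slowly, both groups are the same age, and true loss is already assumed. Sham growth should widen the gap by only a few percentage points.

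The nephrectomized mice should therefore have hindlimb muscles roughly 10 to 15% lighter than those of the shams. Their lean-mass records should dip around the operations and finish below baseline, while the shams recover and hold steady or gain slightly. The final lean-mass gap will probably be somewhat smaller, roughly 5 to 10%, because muscle is only part of that compartment.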